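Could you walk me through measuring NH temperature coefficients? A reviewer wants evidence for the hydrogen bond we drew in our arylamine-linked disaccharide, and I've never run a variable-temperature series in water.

You record 1D spectra at several temperatures and fit the NH shift against temperature, which takes about half a day.

- Prepare 1 to 5 mM sample in 90% H2O/10% D2O with minimal buffer, at a pH where the NH is sharp. Reference to internal DSS, because water moves about 10 ppb/K.
- If the NH is broad or missing, screen pH 6 to 10, provided there is no free reducing end. A reduced 2-aminobenzoate linkage may need pH 9 to 9.5 to slow exchange. Check that CH shifts match those at your original pH, since the conformation could change.
- Calibrate the probe temperature with methanol-d4.
- Go from 5 to 35 °C in 5 degree steps. At each, wait ten minutes, tune, shim and recenter on water.
- Use WATERGATE or excitation sculpting, since presaturation erases exchanging signals.
- Repeat the first temperature to check stability, then report the slope and its error, omitting badly broadened points.

For amides, slopes less negative than about -4.5 ppb/K suggest hydrogen bonding, while -6 to -10 suggests solvent exposure. Those limits are not established for arylamines, so run a control with the same arylamine but without the proposed acceptor. This matters especially if the ring has an ortho carbonyl, which can produce a small coefficient by itself.

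A clearly shallower slope than the control supports your bond, particularly alongside slower exchange or an appropriate NOE. If the slopes match, describe the bond to the reviewer as tentative.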